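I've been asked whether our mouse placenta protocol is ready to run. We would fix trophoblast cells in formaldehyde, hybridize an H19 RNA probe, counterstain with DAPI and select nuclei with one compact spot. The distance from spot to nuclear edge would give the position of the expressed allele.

I would be locating a source by something it makes. Products that persist and travel turn up where nothing produced them. In plant roots, some mCherry meant for the endoplasmic reticulum stays free and enters neighbouring cells, which then seem to express it.

Here, released RNA could lend the allele a false address, and I can't predict whether inward or outward. Most single H19 spots in fetal pig muscle lie away from both loci, probably through movement. For placenta, that is only a suspicion.

So we aren't ready: a compact spot locates only RNA until shown to coincide with its gene. I'll develop the RNA signal with tyramide, denature, and add a differently coloured DNA probe. If spots consistently fall within about 1 µm of a locus in three dimensions, I'll measure from that DNA signal. Otherwise I'll drop H19 as the tag.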